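Laboratory stocks change during their years of service, and an unnoticed change can decide an experiment before it begins.

Certain fission yeast genes cheat at inheritance by poisoning spores that don't carry them. During routine breeding, a related gene can pick up part of the cheat's sequence, probably by gene conversion, and become an antidote. A cross using that stock then makes a potent gene look feeble. The apparent inactivity belongs to the strain.

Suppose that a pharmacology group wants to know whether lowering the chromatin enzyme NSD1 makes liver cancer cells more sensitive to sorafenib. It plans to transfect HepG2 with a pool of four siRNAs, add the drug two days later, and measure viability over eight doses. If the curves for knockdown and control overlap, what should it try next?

Here too a negative result would rest on an unexamined stock, whose peculiarities can make a gene seem unimportant. HepG2 corresponds to the yeast parent, and the overlapping curves to the uneventful cross. The difference is that the yeast has gained a suppressor, which can be deleted, while these cells are short of the target itself. NSD1 mRNA in HepG2 is about 1% or less of that of TBP, a modestly expressed reference gene. Stronger transfection would probably add only off-target toxicity, which might be hailed as sensitisation.

The next step is to establish whether there is any NSD1 to lower. Run RT-qPCR and a western blot on the group's own untreated cells beside a line known to express it, and inspect raw Ct values, since percentage knockdown means little near background. A correctly sized band that disappears with siRNA justifies continuing. If NSD1 is undetectable, move the drug test to a line with confirmed expression.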